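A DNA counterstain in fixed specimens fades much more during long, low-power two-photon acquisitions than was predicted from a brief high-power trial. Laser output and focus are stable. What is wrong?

Most likely the prediction is wrong, especially if it assumed that bleaching goes as power cubed. Some dyes bleach that steeply, but fixed DAPI in antifade and Hoechst 33342 can follow the square or, for DAPI, less. A third of the power then slows fading only about 3 to 9 times, rather than 27. If you averaged back to the same signal, you excited the dye just as many times and should expect roughly the same loss. The exponent is uncertain and may vary with wavelength and mountant, so measure yours.

A brief, bright trial can also underestimate bleaching if excitation saturates or local oxygen runs short. Check that the calculation counted every average, repeat and overlapping z plane, too.

The next possibility is loss that depends on time alone. A counterstain can leach into dye-free buffer or mountant, particularly on a warm stage. Staining after thorough permeabilization, sealing the mount, or keeping a little dye in the bath (about 0.5 µg/mL for DAPI or Hoechst) should help. Third, collection may be deteriorating, as when immersion water evaporates, which calls for a reservoir or immersion gel.

To separate these, take single reference images of two distant fields, run the long acquisition on one, then image both again at the reference settings. A dim rectangle confined to the scanned field means a light-driven loss. If both have faded, renew the immersion fluid: recovery points to the optics, and no recovery to dye loss or detector drift, which a fluorescent plastic slide will distinguish. Recheck the scanned field after 20 minutes in the dark, since recovery there suggests reversible dark states or dye exchange.

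If light is responsible, scan fresh fields at three powers, adjusting frame numbers to keep power squared times exposure constant. For example, use 160 frames at 5 mW, 40 at 10 mW and 10 at 20 mW. The slope of log initial fading rate per frame against log power gives your exponent. Choose whichever loses least for the signal collected, or the fastest if they tie, and confirm it with a full-length run. Stay below powers that saturate the signal or damage the specimen.

Should all three fade badly, remount in fresh antifade and cut the averaging and z sampling. DAPI and Hoechst can usually be restained if you need another pass.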